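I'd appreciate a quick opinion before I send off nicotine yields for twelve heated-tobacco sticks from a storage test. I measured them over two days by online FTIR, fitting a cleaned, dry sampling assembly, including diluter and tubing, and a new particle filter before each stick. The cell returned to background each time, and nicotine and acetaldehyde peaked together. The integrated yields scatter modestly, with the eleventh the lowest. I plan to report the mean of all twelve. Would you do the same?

I would. Later sticks become suspect when they share a sampling path with earlier ones, whose deposits can hold nicotine back and make it read low and late. You renewed the path before every measurement, so each was effectively a first stick, as the coincident peaks also suggest. Nothing had the chance to accumulate, and the eleventh result should stay unless you recorded a fault.

Average all twelve background-corrected yields, tails included, and send the mean with its standard deviation, the puffing conditions and your cleaning procedure.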